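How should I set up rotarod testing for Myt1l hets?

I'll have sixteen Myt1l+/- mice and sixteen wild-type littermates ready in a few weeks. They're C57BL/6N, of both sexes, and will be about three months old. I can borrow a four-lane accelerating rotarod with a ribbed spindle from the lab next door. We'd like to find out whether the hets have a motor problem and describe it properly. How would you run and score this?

**Best answer**

Take two times from every trial: when the mouse first clings to the spindle for a full turn, and when it falls.

Young adult hets on your background fall earlier than wild types and ride fewer turns, but they don't detectably differ in time to that first passive rotation. If you stop there, as many protocols do, you'll miss the phenotype. If you just read off fall times, you'll see it and be tempted to call it poor coordination, which those numbers can't support.

Here's how I'd run it.

1. Weigh the mice and set a ramp of 4–40 rpm over 300 seconds. The pattern also holds at 8–80 rpm.
2. Give three trials daily for two days, at least an hour apart. The gap is clearer on day two, and this schedule lets you check that the pattern holds on your borrowed rod.
3. Write down when each mouse completes its first passive rotation, without touching it or stopping the timer. Filming helps with four lanes.
4. Keep going until it falls or reaches 300 seconds, then record that time and its rotation count.
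5. If it never rotates, say so on the sheet and use the end of the trial for both times.
6. Compare genotypes on both measures. A gap of the same size in each arose before clinging, whereas a gap only in falls arose afterward.
7. Look at the confidence interval for the first-rotation difference. You can call that phase unaffected only if the interval excludes a meaningful deficit.

A late gap probably means the hets are less able or less motivated to stay on, although poor balance after a turn could produce one too. See whether it persists among mice of the same sex and similar weight. If it doesn't, suspect weight. If it does, report where the groups diverge and book grip and beam-walking tests before naming a cause.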